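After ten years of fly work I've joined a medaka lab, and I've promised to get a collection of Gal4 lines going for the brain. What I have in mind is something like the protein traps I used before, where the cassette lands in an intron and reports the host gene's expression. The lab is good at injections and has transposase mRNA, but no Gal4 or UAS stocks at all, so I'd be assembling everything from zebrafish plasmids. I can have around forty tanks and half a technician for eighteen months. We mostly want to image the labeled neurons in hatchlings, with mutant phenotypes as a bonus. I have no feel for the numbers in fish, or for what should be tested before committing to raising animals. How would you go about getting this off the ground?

I'd build a UAS reporter line first and pilot the trap while it grows. Check which transposase the lab has, because Tol2 comes from medaka and resident copies could remobilize your insertions. I'd use Ac/Ds, which works well in medaka, with Sleeping Beauty as the alternative.

Use a splice acceptor, Gal4-VP16 without a start codon, and polyA. Avoid defaulting to the milder Gal4FF, which can yield no lines in zebrafish fusion traps, probably because it's too weak at host gene levels. VP16 toxicity is mainly an overexpression problem. Adding 2A before Gal4 may stop host protein mislocalizing it, but pilot that separately. For the reporter, use four or five nonrepetitive UAS sites to limit silencing, and a heart marker. Choose a pigment-poor strain, since leucophores autofluoresce.

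Before raising anything, inject one-cell embryos with about 10 ng/µl DNA and 25 to 50 ng/µl mRNA. Confirm transposition by excision PCR, and check that the reporter lights up with a known Gal4 plasmid but stays dark alone. Medaka may differ, so coinject each trap design with the reporter and compare it with Gal4-VP16 at identical settings. Most embryos should have fluorescent cells with transposase and be dark without. Redesign anything dim.

Generations take about three months, so allow six to establish two or three reporter lines. Meanwhile, raise 150 trap founders in batches from the brightest quarter of embryos, then cross them to the reporter and screen 50 to 100 embryos each. Females give only 10 to 30 eggs daily, so collecting will limit you. I'd budget for 10 to 20 lines, only some in the brain, revising after the first 30 founders.

If yields are poor, switch to an enhancer trap, which gives more patterns but fewer mutants, or CRISPR knock-ins at chosen genes. Freeze sperm early to free tanks.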